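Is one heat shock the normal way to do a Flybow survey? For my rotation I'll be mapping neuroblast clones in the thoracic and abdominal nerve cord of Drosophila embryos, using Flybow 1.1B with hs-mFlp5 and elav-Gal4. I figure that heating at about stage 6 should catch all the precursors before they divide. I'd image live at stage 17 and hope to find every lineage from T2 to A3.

Use one shock per embryo, but run two groups. Heating at stage 6 yields too few clones from the late-delaminating NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Embryos heated at stage 11 supply them.

Make a one-hour collection for each group. Afterward, leave one at 25°C for 2.5 hours and the other for 6 hours. Put the sealed plates in 37°C water for 28 minutes. A workable holding schedule is 16–18 hours at 14.5°C plus 5.5 hours at 25°C for the younger group, and 20 hours plus 2 hours at those temperatures for the older.

Also, heating before division doesn't guarantee a whole clone. Early neuroblasts usually lose their first-born cells from the labelled set under either schedule, so expect NB1-1 without aCC and pCC. The favored explanation is recombination after delamination, often after the first division, but delayed flipase activity favoring dividing cells hasn't been excluded.

NB5-5 may elude you regardless. Identify partial clones against DiI references, and start both groups in your first week.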